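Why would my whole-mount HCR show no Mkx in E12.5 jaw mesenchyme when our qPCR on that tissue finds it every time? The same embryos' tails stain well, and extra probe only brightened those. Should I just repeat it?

I wouldn't repeat it unchanged. Switch to fresh-frozen sections, because fixed whole mounts can miss weak expression in dense jaw mesenchyme. The tails show that the probes and amplifiers work, but neither they nor extra probe validate a negative jaw.

1. Poor reagent access is my best bet, though fixation may also contribute. If you need 3D anatomy, bisect the jaw or cut 100 to 200 µm vibratome slices before staining. For intact pieces, titrate proteinase K around 10 µg/ml for 15 to 30 minutes, then postfix. Clear before imaging, since depth also hides signal.
2. Jaw expression may be too weak to see, as qPCR detects levels well below HCR's practical limit. Compare jaw and tail Cq values, remembering that three cycles is roughly eightfold. Use 647 and more probe pairs if the jaw is much lower.
3. The qPCR may be detecting a small domain you are missing, such as tongue or jaw tendon primordia included in the dissection. Co-stain for Scx to find these, and check a no-RT control if you haven't.

Freeze jaw and tail unfixed in OCT, cut serial 12 to 20 µm sections, and fix 15 minutes in cold 4% paraformaldehyde. Stain both on one slide for Mkx and Scx, alongside a no-probe control. If Mkx appears, the whole-mount preparation was the problem. If only Scx appears in the jaw, low abundance is likelier, and I would move to RNAscope, with an E13.5 or E14.5 jaw for comparison.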